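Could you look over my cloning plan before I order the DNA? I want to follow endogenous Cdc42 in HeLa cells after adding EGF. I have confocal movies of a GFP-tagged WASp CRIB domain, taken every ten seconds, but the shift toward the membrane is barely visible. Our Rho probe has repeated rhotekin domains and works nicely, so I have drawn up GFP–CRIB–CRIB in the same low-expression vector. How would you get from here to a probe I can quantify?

The usual remedy for a faint probe is to repeat its binding domain, but with WASp CRIB that spoils the baseline. Back-to-back copies sit on the plasma membrane of unstimulated HeLa cells, even under a weak promoter. You would start with a rim that you could not safely attribute to Cdc42, and probably less scope for an EGF response. Doubling may strengthen weak phosphoinositide binding, although that is untested. The rim itself rests on qualitative evidence from a single construct, so let your own resting images decide.

1. Change your order to CRIB–GFP–CRIB and dimericTomato–CRIB, keeping your present probe as the reference. This matters most. Separating the domains, or pairing them through the tag, partly prevents the rim and gives more relocation than one domain.

2. Image all three without stimulation, alongside free fluorescent protein. Abandon any that strongly outline the cell.

3. Before trying EGF, activate Cdc42 by recruiting the catalytic region of ITSN1 to the membrane with rapamycin. Film for about five minutes, choosing dim cells because excess free probe conceals the shift.

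4. Subtract background and compute cytosolic loss as 100 × (1 − after/before). Plan on roughly 15% with your present design, 20% with the sandwich and 30% with the dimer. Even a good probe leaves the cytosol fairly bright.

5. Make sure the membrane-to-cytosol ratio climbs, and include a membrane marker so that ruffling does not fool you.

6. Swap ITSN1 for Rac and Rho activators. Then look for binding to constitutively active GTPases held in the nucleus, or on mitochondria for a probe excluded from the nucleus.

I would start with the dimer for response size. It responds selectively in the activator test, though it can bind overexpressed active Rac1. Since EGF also activates Rac, consider an N-WASP CRIB sandwich too. Do not assume either distinguishes Cdc42 from its nearest relatives, and recheck baseline and response after changing linker, tag or cell type.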